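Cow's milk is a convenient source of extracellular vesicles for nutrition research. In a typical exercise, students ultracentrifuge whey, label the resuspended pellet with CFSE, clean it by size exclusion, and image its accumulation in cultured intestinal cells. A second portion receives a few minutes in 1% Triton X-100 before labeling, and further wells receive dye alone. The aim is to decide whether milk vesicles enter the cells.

Inspect the Triton-treated eluate before calling it a blank. Compare it with untreated eluate by particle counts, fluorescence, and electron microscopy. Surviving bilayers call for testing more detergent or time, while fluorescent particles lacking bilayers suggest aggregates and call for further purification. Because CFSE labels protein and the column selects only for size, either can keep cells nearly as bright as untreated material does, even when dye-only wells are dark. The evidence is limited and comes mainly from tumor vesicles, so test milk directly. Meanwhile, report only cell-associated labeled material.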